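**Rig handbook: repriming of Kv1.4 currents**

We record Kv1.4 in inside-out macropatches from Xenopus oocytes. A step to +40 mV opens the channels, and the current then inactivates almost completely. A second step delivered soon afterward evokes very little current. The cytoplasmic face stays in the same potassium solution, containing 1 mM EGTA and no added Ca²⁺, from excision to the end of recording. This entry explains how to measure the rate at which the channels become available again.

Use the standard paired-pulse protocol. Residual Ca²⁺ matters when Ca²⁺ drives inactivation and then stays tightly bound, as it appears to in human TRPM2. Here voltage steps produce inactivation in a bath that never receives Ca²⁺, so there is no reason to change the chelator.

1. Hold at −90 mV until test peaks are stable, so that every trial begins with the same available pool.
2. Step to +40 mV until the current has decayed. Keep this duration fixed, because longer steps can populate slower inactivated states.
3. Return to −90 mV for a variable interval, then step to +40 mV again. Space intervals logarithmically from tens of milliseconds to tens of seconds to cover both fast and slow recovery.
4. Allow full recovery between pairs, since leftover inactivation would distort the next reference peak.
5. Subtract leak and divide the second peak by the first, which corrects for differences in channel number.
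6. Fit the ratio against the interval. Report the time constant, plateau, voltage and temperature, since the kinetics depend on recording conditions.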